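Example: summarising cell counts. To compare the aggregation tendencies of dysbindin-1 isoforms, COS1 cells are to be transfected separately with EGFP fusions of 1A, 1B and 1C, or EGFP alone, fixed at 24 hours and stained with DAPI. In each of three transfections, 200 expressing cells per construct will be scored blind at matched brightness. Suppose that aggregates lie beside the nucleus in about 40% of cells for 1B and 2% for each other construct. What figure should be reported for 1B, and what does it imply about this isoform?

Report that about 40% of cells expressing 1B contain perinuclear aggregates, giving the mean and standard deviation of the three transfections (n = 3, with 600 cells in total). This is roughly twenty times the frequency for 1A, 1C or EGFP alone, so 1B is markedly more prone to aggregate under these conditions.

Overexpressing a tagged protein can itself produce aggregates, but that would explain the difference only if 1B were more abundant or differently tagged. All constructs carry EGFP, cells are compared at matched brightness, and 1A and 1C stay at the 2% background. With scoring also blind, the excess can be attributed to the 1B isoform.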